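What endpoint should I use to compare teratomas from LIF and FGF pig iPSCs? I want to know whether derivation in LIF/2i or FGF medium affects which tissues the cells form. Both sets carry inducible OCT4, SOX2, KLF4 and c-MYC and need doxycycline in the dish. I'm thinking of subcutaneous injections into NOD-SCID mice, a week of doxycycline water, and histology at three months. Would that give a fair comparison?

Grow both sets of tumors on doxycycline, measure them every day once you stop it, and harvest within about a week if they start to shrink.

A long drug-free wait may leave you with nothing to compare. Dependent pig cells may not form tumors without doxycycline, and even tumors induced for seven weeks can lose around half their size in the first week off it. The shrinkage is an anecdotal finding in one LIF/2i line, so don't take it as given for either of yours.

A usable starting point is 1.5 million cells per mouse and 2 mg/mL doxycycline in the water for about seven weeks. Plan on roughly half the LIF/2i mice getting tumors. FGF-grown cells can fail to produce any even on the drug, so report tumor formation separately from differentiation.

Where numbers allow, keep some tumors from each medium on doxycycline and stain those too. Match the time off the drug between media, or you'll confound medium with maturation. If either set shrinks, collect both by about day seven.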